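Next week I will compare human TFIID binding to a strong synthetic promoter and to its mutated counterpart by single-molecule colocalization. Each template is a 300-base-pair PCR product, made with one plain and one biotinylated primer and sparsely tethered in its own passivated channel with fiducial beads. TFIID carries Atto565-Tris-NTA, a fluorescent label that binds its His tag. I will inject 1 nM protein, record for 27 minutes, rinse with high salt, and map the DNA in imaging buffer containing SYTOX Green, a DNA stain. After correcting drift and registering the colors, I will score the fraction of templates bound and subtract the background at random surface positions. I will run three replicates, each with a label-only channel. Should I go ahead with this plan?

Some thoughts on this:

Tris-NTA holds a His tag noncovalently, so some dye could leave TFIID after dilution to 1 nM. Its three nickel-NTA groups bind together, however, and dissociation typically takes tens of minutes to hours. Some loss or bleaching over 27 minutes would lower detection on both templates, but scoring whether a template was bound is less sensitive to this than measuring dwell times. Released dye sticking to DNA or the surface would also appear in the label-only channels.

Leftover biotinylated primer could reach the surface along with the PCR product. A short single strand stains very weakly compared with a 300-base-pair duplex, so it is unlikely to be mapped as a template, and any protein it captures contributes to the background at random positions. TFIID may also bind DNA ends or flanking sequence, but both templates share these, so they should not create a difference between promoters.

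Mapping the DNA last requires it to survive the rinse in place. High salt weakens electrostatic contacts between protein and DNA while stabilizing the duplex and leaving the biotin anchor intact, so the strand made from the plain primer should stay paired. Salt can weaken SYTOX Green binding, but staining takes place back in imaging buffer. Any template that does detach drops out of both the bound count and the total. Because the stain arrives after recording, it cannot alter the binding being measured.

Drift and chance overlap could still misassign spots. The fiducial beads tie the final map to the movie, and color registration corrects the offset between dyes. At an illustrative density of 0.1 protein spots per square micrometre and a matching radius of 150 nanometres, chance overlap is about 0.7 percent. The random positions measure this separately in each channel, which also accounts for differences in passivation.

Yes, the plan should go ahead as written. With three replicates and the controls already included, it is very likely to give a fair comparison of the two promoters.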